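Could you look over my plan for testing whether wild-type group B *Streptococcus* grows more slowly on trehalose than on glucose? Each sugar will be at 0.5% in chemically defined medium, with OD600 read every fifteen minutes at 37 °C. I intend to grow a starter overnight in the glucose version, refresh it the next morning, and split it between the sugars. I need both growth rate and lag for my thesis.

Grow your starters in Todd Hewitt, and withhold defined medium until you wash the cells for the plate. Your proposed overnight and refresh could add ten or more generations in a medium that can favor mutations in *fabT*, the gene for the fatty acid synthesis repressor. Even one night may leave a partly mutant inoculum.

Use three independent colonies. Refresh their overnights in Todd Hewitt to OD600 0.4, reserve pellets, and rinse twice with sugar-free defined medium. Inoculate glucose, trehalose and no-sugar wells at 0.05. Take rates from the log-linear region beyond the first one or two doublings, and give lag its own column. Should the slope never settle, add just two or three doublings in defined medium on the day of the assay.

Then sequence *fabT* in bulk from the reserved pellets and each finished culture, looking for double or overlapping peaks. Expect to detect only variants above roughly 15–20%. This check matters because the evidence comes from one strain background in one glucose recipe, and it does not tell us what trehalose will do.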